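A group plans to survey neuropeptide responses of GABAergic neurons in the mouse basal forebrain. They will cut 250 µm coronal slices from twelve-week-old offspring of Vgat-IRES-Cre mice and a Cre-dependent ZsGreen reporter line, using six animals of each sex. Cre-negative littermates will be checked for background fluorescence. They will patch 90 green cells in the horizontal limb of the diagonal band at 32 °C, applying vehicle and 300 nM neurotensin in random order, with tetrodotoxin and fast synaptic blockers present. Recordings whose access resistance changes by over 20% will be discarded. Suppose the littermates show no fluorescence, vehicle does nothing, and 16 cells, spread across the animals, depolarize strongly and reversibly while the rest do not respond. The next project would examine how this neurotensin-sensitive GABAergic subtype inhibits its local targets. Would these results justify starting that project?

I have little reason to doubt the depolarizations. Vehicle does nothing, the order is randomized, the responses reverse and unstable recordings are discarded, which together make drift or a perfusion artifact unlikely. Tetrodotoxin and the synaptic blockers favor a direct action on the recorded cells, and the spread across animals excludes one odd preparation.

Calling these cells a GABAergic subtype, however, rests entirely on their being green. The dark littermates show that fluorescence requires Cre, but they cannot tell me which cells expressed it. The reporter permanently marks any cell in which the Vgat locus was sufficiently active at any time. That matters in the horizontal limb of the diagonal band, which contains many cholinergic neurons. Basal forebrain cholinergic neurons can express the vesicular GABA transporter and release GABA alongside acetylcholine, so this cross can label them while working exactly as designed, though findings on the extent of such labeling vary from lab to lab.

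Those cholinergic neurons also carry neurotensin receptors and are strongly excited by the peptide. Sixteen of 90 is about 18%, a plausible share for them among the patched cells, particularly as their large cell bodies make them inviting targets. A cholinergic minority within the green population would produce just this split between strong responders and unresponsive cells, in every animal, and would pass every control described.

If that is what happened, the group would have taken a known cholinergic response for a new inhibitory subtype. The next project could then compound the error, since stimulating these cells might excite targets through acetylcholine, or inhibit them by recruiting neighboring GABAergic neurons. Even finding direct GABA currents would not settle their identity, given the possibility of corelease.

I think the responders are more likely than not to be cholinergic, though these data cannot prove it, so I would not start the project yet. I would first fill recorded cells with biocytin and stain for choline acetyltransferase, comparing responders with nonresponders. If the responders prove negative while nearby cholinergic cells stain clearly, the study of local inhibition has a sound basis.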